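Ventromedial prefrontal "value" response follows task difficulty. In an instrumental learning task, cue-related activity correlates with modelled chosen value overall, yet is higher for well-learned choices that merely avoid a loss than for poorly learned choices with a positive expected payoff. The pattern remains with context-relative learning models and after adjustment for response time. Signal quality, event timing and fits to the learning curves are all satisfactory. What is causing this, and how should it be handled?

The likeliest cause is that the signal partly reflects confidence in the choice. Well-learned avoidance has low value but high certainty, and confidence usually rises with chosen value, which can produce the overall correlation. Neither relative value nor response time fully captures that certainty.

With existing data, enter chosen value alongside the model's probability of the chosen option, though this is only a rough proxy for confidence. The other candidate is default mode suppression during hard choices, suggested by the same pattern in posterior cingulate and angular gyrus, although confidence can produce this too.

To test it properly, cross gain versus loss with easy versus hard discriminations, add single-option trials, and collect a confidence rating (50 to 100%) after every choice, before feedback. Let chosen value and confidence modulate one cue regressor, without orthogonalising, and check their collinearity. Z-score both within participant and run, across conditions, because people tend to feel surer about gains at equal accuracy. Test and compare the coefficients in an independent mask. Value predicts a gain advantage at matched confidence. If confidence absorbs the effect, report it that way, though value coding remains possible, since ratings may track internal value better than your model does. Until then, describe the response as reflecting value, certainty or both.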